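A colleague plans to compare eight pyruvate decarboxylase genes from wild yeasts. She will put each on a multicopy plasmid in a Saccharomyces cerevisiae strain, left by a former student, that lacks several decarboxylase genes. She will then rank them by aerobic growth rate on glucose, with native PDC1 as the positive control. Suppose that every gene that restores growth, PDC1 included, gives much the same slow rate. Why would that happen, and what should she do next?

Her plan needs more controls before a tie can mean anything. An inherited multiple-deletion host can hold pyruvate decarboxylases to nearly one growth rate even when their activities in extracts differ some 30-fold. The native gene is held back too, to something like a third of the wild-type rate, so a weak enzyme appears to match it. The cause is probably an unidentified defect in the strain's background, although the host might instead maintain or tolerate the plasmid poorly.

The most important addition is the wild-type parent. Before screening, she should grow it alongside the host carrying empty vector, PDC1 or a known weak but functional decarboxylase, all in replicate and in the assay medium. She should then divide the PDC1 rate by the parent's rate and compare the two rescues.

If PDC1 restores most of the parental rate (about 70% can suffice) and clearly beats the weak enzyme, she can screen as planned. An intermediate outcome means confirming the ranking with activity assays. If the two rescues grow alike, growth in this host cannot rank her genes, though the check will not tell her why.

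A failed host still identifies genes that restore growth, and she can rank those by activity in cell extracts. If she needs a growth ranking and PDC1 rescue is far below wild type, she should make the necessary deletions afresh with Cas9 in a healthy parent and repeat the check. A fresh host has worked in practice, although other strain changes may have helped and rebuilding has not been compared with other remedies. If that is too costly, she can try single integrated copies in the old host, in case the plasmid is responsible, and check again.

Growth follows activity only loosely even in a good host, so she should choose her final enzyme on measured activity and product formation.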